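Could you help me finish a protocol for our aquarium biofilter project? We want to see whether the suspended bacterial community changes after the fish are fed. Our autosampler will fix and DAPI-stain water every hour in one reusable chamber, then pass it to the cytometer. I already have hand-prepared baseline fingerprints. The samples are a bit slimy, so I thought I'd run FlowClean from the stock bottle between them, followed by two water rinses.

You could end up reporting a feeding response caused by your cleaner. Neat or 10% FlowClean can distort DAPI fingerprints, and neat cleaner removes scarcely more cells than water. Dilute it to 1%, mixing 1 mL with every 99 mL of ultrapure water. Wash the whole sample path after each reading, then rinse twice with ultrapure water. Allow for roughly 1–4% carryover even so, since 0.1% is out of reach for this wash. The recipe is unproven for slimy samples, so check stained water blanks and compare fingerprints against manual and water-washed preparations.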